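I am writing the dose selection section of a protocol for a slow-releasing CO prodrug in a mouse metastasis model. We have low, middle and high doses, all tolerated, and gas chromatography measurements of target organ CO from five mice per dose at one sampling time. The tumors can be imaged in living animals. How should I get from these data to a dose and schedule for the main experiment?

Each of your readings arises as the sum of the organ's own CO and whatever prodrug-derived CO remains at sampling. The first is large and variable, while the second may be small and fleeting. By n = 16×(SD/difference)², five mice per group can reliably reveal only a shift of roughly two standard deviations. An effective dose could easily look like no dose.

Keep those readings as description, and write in an efficacy pilot lasting two to four weeks. Start with about six tumor-bearing mice per arm, and give every dose its own CO-depleted comparator. Run single and divided weekly dosing side by side at the same total.

From weekly images, estimate d in log(signal) = a + b×day + c×treatment + d×day×treatment, using generalized estimating equations with mouse as the cluster. State in advance that you will take the lowest tolerated dose for which d, the difference in growth rate, is meaningfully negative and its 95% interval excludes zero. Seek support from histology and a downstream marker, although such markers are not validated for choosing doses.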